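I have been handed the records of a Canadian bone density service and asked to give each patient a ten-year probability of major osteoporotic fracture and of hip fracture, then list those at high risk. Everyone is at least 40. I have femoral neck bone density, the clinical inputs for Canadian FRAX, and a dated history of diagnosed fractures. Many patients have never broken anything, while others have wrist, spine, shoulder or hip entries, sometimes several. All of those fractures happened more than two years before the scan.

My first thought is to run the batch and sort the output. But that reduces each history to yes or no, so one broken wrist gets the same weight as three separate fractures. Even with bone density entered, Canadian FRAX runs low after an old clinical vertebral fracture or multiple old fractures. Keeping site and number is therefore the main job.

First I will count each person's distinct, clinically diagnosed low-trauma fractures, leaving out the skull, neck, hands, ankles and feet. Any two make a multiple history, even without the hip or spine. Clinical vertebral fractures get their own flag.

Next I will run FRAX with femoral neck density, answering yes to prior fracture for anyone with a qualifying one. Then I will use the first rule that fits:

1. With two or more fractures, I multiply major fracture probability by 1.3 and hip probability by 1.7.
2. With one clinical vertebral fracture, I multiply only major fracture probability by 1.3.
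3. For everyone else, including those with a lone hip fracture, I change nothing.

A spine fracture plus a wrist fracture earns the 1.3 just once. Only now do I apply the thresholds of 20% for major fracture and 3% for hip. Someone with two fractures and outputs of 17% and 2.2% moves to 22.1% and 3.7%, and would have been missing from my list.

I will save the raw values for a sensitivity analysis, since these factors have only internal validation, mostly in women, and the hip factor is imprecise. If follow-up becomes available, I can divide observed ten-year incidence, with death as a competing risk, by mean prediction in each history group. For local factors, I would calculate those ratios in a random two-thirds, keep those whose confidence intervals exclude one, and confirm that adjusted ratios are near one in the rest.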